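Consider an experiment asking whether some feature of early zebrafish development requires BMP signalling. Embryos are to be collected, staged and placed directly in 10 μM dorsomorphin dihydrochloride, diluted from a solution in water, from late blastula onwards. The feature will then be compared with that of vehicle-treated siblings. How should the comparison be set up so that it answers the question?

Embryos placed directly in the drug still have their chorions. Without chorions, this exposure dorsalizes them moderately. With chorions, the effect is much weaker, a less certain observation but enough to matter here.

An unchanged feature then has two possible meanings: it doesn't need BMP, or signalling was barely inhibited. Separating them requires conditions in which the drug works. It follows that you should dechorionate both groups identically, add drug or water at late blastula, and verify dorsalization. If an intact batch hardly responds, repeat it dechorionated at 10 μM before trying more drug.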